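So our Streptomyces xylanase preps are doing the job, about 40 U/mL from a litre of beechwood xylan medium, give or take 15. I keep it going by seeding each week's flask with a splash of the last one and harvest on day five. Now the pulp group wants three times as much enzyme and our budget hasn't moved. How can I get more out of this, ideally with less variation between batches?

I'd replace the weekly splash with a frozen spore stock and move to a cheap substrate. Serial transfer of Streptomyces selects for poor producers and gives an uneven inoculum, while beechwood xylan is probably your biggest cost. Three litres on bran could cost less than your current one.

- Make a large batch of spores from your earliest good stock and freeze aliquots in 20% glycerol. If you only have the current culture, streak it and bank the best of about ten colonies. Start each run with a 48-hour seed culture at 5% by volume.
- Compare 2% wheat bran, 2% milled corncob, and bran plus 0.1% xylan against your present medium, using duplicate 50 mL cultures.
- Fill baffled flasks to no more than a fifth of their volume and shake at about 200 rpm. Steel springs help break up dense pellets, which become starved of oxygen.
- Assay daily from days three to seven in that trial, since the peak may shift and proteases can erode activity afterwards.

Scale up the winner by adding flasks, so aeration stays the same. You need about 120,000 units, which three litres supplies even without a better titre. If shaker space is tight, try solid-state culture on moist bran. Send the pulp group a sample early, because bran preps are darker and may contain cellulase, which weakens fibres.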